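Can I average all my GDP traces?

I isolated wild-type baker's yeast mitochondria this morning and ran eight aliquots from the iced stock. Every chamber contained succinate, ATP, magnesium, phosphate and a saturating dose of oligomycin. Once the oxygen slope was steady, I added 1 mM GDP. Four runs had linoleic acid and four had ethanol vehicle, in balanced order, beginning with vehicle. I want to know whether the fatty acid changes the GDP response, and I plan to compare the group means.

In fresh yeast mitochondria that are free to phosphorylate, the first GDP trace can show a much larger stimulation than any later one. Under those conditions, you would report it separately and establish a plateau before comparing treatments. That stimulation arises because nucleoside diphosphate kinase turns ATP and GDP into GTP and ADP, and the ADP then drives respiration through ATP synthase.

Your chambers all contained saturating oligomycin. ATP synthase was blocked from the start, so this stimulation could not occur, and there is no reason to set your first run aside. With phosphorylation blocked, GDP may instead lower respiration by roughly 10–15%.

Go ahead with all eight traces. For each, subtract its own baseline from the rate after GDP, then compare the four linoleic acid responses with the four vehicle responses and report the difference with its uncertainty. Show the baselines too, since fatty acids can increase proton leak. Your balanced order is the usual protection against gradual aging. As always, repeat with independent isolations before generalizing.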